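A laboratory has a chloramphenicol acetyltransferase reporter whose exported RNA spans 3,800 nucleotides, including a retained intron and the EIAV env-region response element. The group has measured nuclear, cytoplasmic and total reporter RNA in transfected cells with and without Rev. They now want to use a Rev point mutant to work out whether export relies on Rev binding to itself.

To deliver RNA to the cytoplasm, Rev must reach the nucleus and then form a working export complex. Define relative activity from cytoplasmic RNA at a given dose:

A = (mutant − no Rev) / (wild type − no Rev).

As a rough model, A = N × M, where N represents nuclear availability and M represents how well this transcript tolerates weakened multimerization.

Plain L95D disrupts nuclear localization, making N very small. A then approaches zero whatever M is, which mimics dependence. The mutant must therefore reach the nucleus. Fusing an SV40 nuclear localization signal to L95D's C-terminus raises N partway without repairing self-association. E109K keeps N near one, although its residual self-association can conceal a requirement.

For a short, tolerant control, M is near one, so A(reporter) / A(short) approximates the reporter's M. Values clearly below one across doses support dependence. Check the assumptions by staining Rev, assaying self-association and confirming that a long control is impaired.

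M tends to fall as RNA lengthens, possibly because inhibitory elements accumulate, so the answer belongs only to the transcript measured.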